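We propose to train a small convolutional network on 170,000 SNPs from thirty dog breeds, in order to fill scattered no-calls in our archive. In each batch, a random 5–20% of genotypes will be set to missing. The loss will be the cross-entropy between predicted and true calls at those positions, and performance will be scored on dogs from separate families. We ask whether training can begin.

The inputs here are damaged only by marked gaps, with all visible values left exact. That can be a weakness when a network is rewarded for recognising two copies of one record, because it can probably do so from individual peculiarities. In contrastive maps of dog ancestry, masking alone places new animals much less accurately than unmarked allele changes do.

That shortcut needs a matching task, however, and your loss contains none. No views are paired, and the network earns credit only for recovering hidden calls from visible ones. This is also precisely what it will do in the archive, so the training exercise and the intended use coincide.

Random masking is the right corruption for this job. Begin training as written, with fresh masks in each batch, and score the hidden calls in the held-out families.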